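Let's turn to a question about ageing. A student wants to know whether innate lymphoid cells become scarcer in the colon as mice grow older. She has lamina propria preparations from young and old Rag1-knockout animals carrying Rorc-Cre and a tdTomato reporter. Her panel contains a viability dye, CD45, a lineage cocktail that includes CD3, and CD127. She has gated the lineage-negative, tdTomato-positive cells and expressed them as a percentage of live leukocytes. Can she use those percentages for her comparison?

Yes, she should use them as they stand and compare the two ages, treating each mouse as one observation.

You may remember that this gate can be badly misleading in mice that have T cells. In those animals, αβ T cells carry the Rorc fate label too, and some lower their surface CD3 and receptor enough to slip through. They are so numerous that the escapees can make up half the gate or more. That is when we add CD5, preferably in its own channel, and keep only the negative cells.

Now look at her genotype. Without RAG1, a mouse cannot rearrange its antigen receptor genes, so it makes no mature T cells. There are none in these colons to leak into the gate, and she has no reason to repeat the staining with CD5 or discount her percentages.

She should apply the same live, single-cell and lineage gates at both ages and report the population as Rorc fate-mapped innate lymphoid cells. That name is accurate because the label records past as well as present expression.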